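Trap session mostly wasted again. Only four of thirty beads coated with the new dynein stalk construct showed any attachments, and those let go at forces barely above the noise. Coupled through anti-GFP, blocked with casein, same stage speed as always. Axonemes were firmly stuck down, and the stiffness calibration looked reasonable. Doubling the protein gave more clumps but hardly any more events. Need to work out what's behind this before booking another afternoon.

My best bet is that the new construct itself binds weakly, perhaps because its coiled coil sits in a low-affinity register. That would explain both the rare attachments and the low release forces. Next is aggregation or misfolding, given that more protein mainly made clumps. Poor coupling is third, since it would make events rare but shouldn't weaken them all.

I'll check the sequence first, since four residues can switch the register. In yeast seryl-tRNA synthetase fusions, Dyn1 3015-3309 is the weak beta register and 3019-3309 is alpha. Even that alpha fusion releases at low force unless a K3077C/A3250C disulfide holds its helices in place, so I'd cross-link it and keep reducing agents out of the coupling and trap buffers.

Before booking, I'll pellet about 1 µM construct with 0, 2, 5 and 15 µM microtubules in trap buffer, alongside a construct that works. If it stays soluble but binds poorly, I'll try lower salt and fall back on a version locked in the high-affinity register. If it pellets alone, I'll gel filter it, or clear it at 100,000 g for 10 minutes just before coupling.

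If binding, register and any cross-link check out, the beads are the suspect. I'll compare GFP fluorescence on washed beads with the good construct, and make fresh anti-GFP beads if both are dim. I'll also return to the original protein concentration, sonicate the beads before coating, and wash out free protein that could occupy the axonemes.

I'll book once the beads are single and bind axonemes in an ordinary flow cell, then start with the good construct and include GFP-only beads. If those also give four in thirty, my events were just nonspecific sticking.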